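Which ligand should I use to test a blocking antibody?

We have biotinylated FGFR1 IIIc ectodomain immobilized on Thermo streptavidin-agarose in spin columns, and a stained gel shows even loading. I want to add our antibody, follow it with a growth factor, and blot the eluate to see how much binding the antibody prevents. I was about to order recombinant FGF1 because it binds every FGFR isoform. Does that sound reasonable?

Best answer: Order FGF2 instead. FGF1 can bind strongly to streptavidin-agarose itself, and an antibody against the receptor will not prevent that. Boiling releases ligand from both resin and receptor, so if the two contributions are equal, complete blockade looks like 50% inhibition. FGF2 is the better starting ligand here, despite being more basic.

Prepare receptor columns with and without antibody, plus matching columns holding the same volume of empty resin. Give each 5 µg FGF2 for one hour at 4°C. Wash with 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.3% Nonidet P-40, then with PBS. Elute in Laemmli buffer and blot for ligand and receptor.

Proceed only if empty resin holds far less FGF2 than the untreated receptor column. Subtract the matching blank, divide by receptor signal, and compare treatments. Try lower doses too, since excess ligand can outcompete an antibody.

Evidence for the FGF1 problem is limited, and these conditions come from lysate pull-downs, so let your blanks confirm that they suit columns.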